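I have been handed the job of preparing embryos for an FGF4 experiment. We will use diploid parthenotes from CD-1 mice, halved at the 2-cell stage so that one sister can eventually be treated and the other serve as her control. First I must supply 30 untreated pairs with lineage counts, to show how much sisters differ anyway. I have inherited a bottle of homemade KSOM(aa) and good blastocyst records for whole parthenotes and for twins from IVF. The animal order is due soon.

Neither set of records describes what I will be growing. Halved parthenotes can mostly fail in KSOM(aa) while both of those groups do well. That is known only from one laboratory, with B6C3F1 eggs, homemade medium and atmospheric oxygen, and nobody knows why. CD-1 may behave differently, so I need my own yield before placing the main order.

My first choice will be SAGE 1-Step, a single-step medium sold for human IVF. I will run GM501 and our KSOM(aa) beside it, spreading every activation across all three until each has about 25 split parthenotes. Whole parthenotes and some IVF twins will go alongside, although their health cannot clear a medium for my purpose.

I will split within five hours of first cleavage and give each cell 75 µL in a round-bottomed 96-well plate. The plates will stay at 37°C under 6% CO₂ in air for 72 hours, with no oil and no medium change. Seeing both cells alive after splitting tells me little about what follows.

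For each medium I will record how many pairs give two blastocysts, one or none. If the halved parthenotes alone do badly, I will try another medium before retraining my hands.

The order then comes to 30/(a × s × q × r) oocytes. Here a is the share becoming diploid 2-cell embryos, s the share of pairs surviving the split, q the share of those making two blastocysts, and r the share recovered through imaging. I will enter the lower confidence limit for q, because my pilot is small.

Finally, I will count NANOG, SOX17 and CDX2 cells and divide the higher sister's count by the lower. Ratios around two for epiblast and near one for trophectoderm would be unsurprising, so imbalance alone will not make me reject a medium. Small counts inflate ratios, so I will compare them with binomial partitioning and list zeros separately.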